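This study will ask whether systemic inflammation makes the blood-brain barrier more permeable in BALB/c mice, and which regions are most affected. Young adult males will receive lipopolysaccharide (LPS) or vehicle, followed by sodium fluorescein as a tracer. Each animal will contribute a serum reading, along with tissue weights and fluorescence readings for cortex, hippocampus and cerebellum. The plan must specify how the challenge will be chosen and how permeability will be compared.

The conventional design gives one injection and increases it if the signal is weak, which can cost animals without yielding a model. In C57BL/6 mice, one evening dose may cause too little leak at 3 mg/kg and deaths at 5 mg/kg. In young C57BL/6J males, 2 mg/kg on two successive evenings produces leak, and limited evidence suggests low mortality. Since findings differ across laboratories and our strain is BALB/c, a small pilot will select the schedule.

1. **Allocation.** Mice on a 12-hour light/dark cycle will be randomized to one 4 mg/kg dose, two daily 2 mg/kg doses, or PBS on either schedule.
2. **Dosing.** O55:B5 LPS, thawed no more than twice, will be prepared at 0.5 mg/mL in PBS. Intraperitoneal injections will take place under red light one hour into the dark phase. Both repeated doses will be based on first-day weights.
3. **Sampling.** Twenty-four hours after its final injection, each mouse will receive 100 µL of 100 mg/mL sodium fluorescein subcutaneously. Anesthesia, serum collection, perfusion and dissection will follow 45 minutes later.
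4. **Calculation.** Regional uptake will equal fluorescein per gram of tissue divided by fluorescein per microliter of serum. Each LPS group will be expressed relative to its own controls, with a confidence interval. Comparisons between regions will treat them as repeated measurements within a mouse.
5. **Survival.** Deaths and removals at approved humane endpoints will be reported beside uptake and will count against that schedule.
6. **Selection.** Should both schedules fail, we will examine lighting, LPS potency and the assay before revising the dose. Should the single injection give survivable leak clearly above vehicle, the main study will use it. Should only the repeated schedule do so, the main study will use 2 mg/kg on two consecutive evenings.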